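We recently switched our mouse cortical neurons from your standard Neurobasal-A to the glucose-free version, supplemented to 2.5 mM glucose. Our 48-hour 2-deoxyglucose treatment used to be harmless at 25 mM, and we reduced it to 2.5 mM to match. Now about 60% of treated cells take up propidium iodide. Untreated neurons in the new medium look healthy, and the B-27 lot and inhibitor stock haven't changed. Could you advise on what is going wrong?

Most likely, 2.5 mM glucose is too little once 2-deoxyglucose (2DG) is competing with it. Scaling both sugars down preserves the ratio but can make the mixture more toxic, even with tenfold less inhibitor. Untreated cells can cope because their glucose faces no competition, so their health doesn't show that it is enough during treatment.

I'd consider these contributors, in order:

1. Glucose uptake probably falls below what the neurons need. The ratio only sets uptake when transporters are near saturation, and their Km values are millimolar, so less glucose enters at 2.5 mM of each sugar than at 25 mM. Raise glucose and titrate again, since the safe level depends on your cultures.
2. Glucose is being depleted, especially if you add 2DG to medium that is already several days old. Cultures can consume a large part of 2.5 mM between feeds, so the ratio of 2DG to glucose climbs, whereas at 25 mM it barely moves. Measure it at dosing and at 24 and 48 hours, preferably in untreated sister wells because 2DG can interfere with glucose assays. Start treatment at a known concentration, use a generous volume, and top up daily as needed.
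3. You may have lost pyruvate too. Standard Neurobasal-A contains about 0.23 mM, and the usual glucose-free version omits it, removing a fuel that bypasses the block. Check the label and restore it. Using 1 mM gives more protection, although it also softens the energy stress.

One plate should separate these. Test both sugars at 2.5, 5, 10 and 25 mM each, with controls at the same glucose and mannitol replacing 2DG. Also compare 0, 0.25, 0.5, 1 and 2.5 mM 2DG in your current medium, with pyruvate restored, with daily glucose top-ups, and with both. Make additions from concentrated stocks, since full medium changes can injure mature neurons, and read propidium iodide at 24 and 48 hours.

If you need to proceed without that test, I'd restore pyruvate and use 10 mM of each sugar, or return to your old condition. If you must stay at 2.5 mM glucose, maintain it and try 0.5 mM 2DG. Either way, check that lactate release still falls, so you know that mixture inhibits glycolysis. If death persists, raise glucose further or shorten treatment to 24 hours.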